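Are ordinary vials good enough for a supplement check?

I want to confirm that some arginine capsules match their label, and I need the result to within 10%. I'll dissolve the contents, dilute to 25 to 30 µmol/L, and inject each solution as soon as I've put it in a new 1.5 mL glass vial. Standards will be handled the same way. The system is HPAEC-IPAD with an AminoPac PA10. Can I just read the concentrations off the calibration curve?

Arginine passes through that column with very little retention, and the detector adds together everything that responds at that early position. With unwashed glass, this can include a signal from the vial itself. It is worth about 0.6 µmol/L of arginine in a freshly filled vial and climbs to about 2.4 after a refrigerated week. Those sizes apply to one supplier's glass and needn't be exact for yours.

That becomes a real problem when samples are dilute and stored, since a solution near 5 µmol/L can end up reading about 50% high. You are injecting immediately at 25 to 30 µmol/L, where 0.6 is only about 2% of the reading, well inside your 10% allowance. Your standards also get the same small contribution, so a calibration with a fitted intercept will largely absorb it.

So yes, keep your glass vials. Run your normal blank and standards, read the concentrations from the curve, multiply back through the dilution, and compare the amount per capsule with the label.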